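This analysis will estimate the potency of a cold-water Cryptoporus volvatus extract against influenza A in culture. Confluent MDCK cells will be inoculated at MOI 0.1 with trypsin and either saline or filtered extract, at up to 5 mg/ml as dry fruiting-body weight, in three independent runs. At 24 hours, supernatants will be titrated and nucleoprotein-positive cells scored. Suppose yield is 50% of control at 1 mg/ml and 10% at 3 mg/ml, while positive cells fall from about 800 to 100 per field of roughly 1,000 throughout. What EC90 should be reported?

I start from the definition: the EC90 is the concentration that leaves 10% of control yield, and here that point was measured directly at 3 mg/ml. With half the yield remaining at 1 mg/ml, the implied Hill slope is about 2, which is reasonable when inhibition compounds over several replication cycles.

Could I be looking at cell loss? A crude extract might be toxic, but the fields hold roughly 1,000 cells throughout, so a vanishing monolayer cannot explain a tenfold drop. Attached cells can still be metabolically impaired, and I would want viability in uninfected wells before claiming selectivity, but nothing here points to that. Extract carried into the titration also seems minor, because supernatants are normally diluted a thousandfold or more to reach the endpoint. The fall in nucleoprotein-positive cells from 80% to 10% supports a real reduction independently of that titration.

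I do notice that 10% positive is about what MOI 0.1 would infect in the first round. That would fit a block on spread, and an unheated fungal extract could contain inhibitors of the trypsin needed to activate progeny virus. It would equally fit inhibition of release or partial inhibition in every cycle, so the counts cannot choose between them. This affects what I could say about mechanism, while the concentration that lowers yield in this assay stays the same. A trypsin activity assay with extract, or a single-cycle infection without trypsin, would address it before I claimed direct action on the virus.

I would report an EC90 of about 3 mg/ml, expressed as dry fruiting-body equivalents, for 24-hour infectious yield in MDCK cells at MOI 0.1 with trypsin. The EC50 is about 1 mg/ml, and the roughly 88% fall in positive cells is supporting evidence.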